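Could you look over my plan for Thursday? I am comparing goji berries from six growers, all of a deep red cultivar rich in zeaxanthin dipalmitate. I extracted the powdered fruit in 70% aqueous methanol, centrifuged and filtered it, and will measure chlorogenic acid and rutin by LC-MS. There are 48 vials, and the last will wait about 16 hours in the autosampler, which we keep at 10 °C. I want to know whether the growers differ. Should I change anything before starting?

Keep the tray at 10 °C and run the batch as planned.

Cooling becomes a problem when the analytes are very apolar carotenoid esters. In a concentrated extract, zeaxanthin dipalmitate can lose much of its signal over a few cold hours, probably by crystallizing. For that assay you would hold the vials at 20 °C and protect them with an antioxidant.

Your berries contain that pigment, but aqueous methanol leaves nearly all of it in the pellet. Chlorogenic acid and rutin are polar phenolics that stay dissolved in this solvent at ordinary analytical concentrations, and cooling helps to preserve them.

1. Randomize the vials so that grower is not tied to injection time.
2. Run a blank and calibration standards covering the expected range.
3. Inject a pooled extract at the start, after every eight samples, and at the end to follow ordinary instrument drift.
4. If those controls meet your usual limits, convert the areas to amounts per gram of fruit and compare the growers using independent fruit samples as replicates.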